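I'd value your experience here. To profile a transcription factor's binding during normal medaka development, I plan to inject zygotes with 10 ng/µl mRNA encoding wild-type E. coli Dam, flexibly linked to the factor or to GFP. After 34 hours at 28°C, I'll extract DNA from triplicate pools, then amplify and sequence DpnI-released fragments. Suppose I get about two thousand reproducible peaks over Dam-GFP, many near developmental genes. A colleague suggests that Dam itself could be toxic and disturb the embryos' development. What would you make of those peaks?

Wild-type Dam is very active, methylates accessible GATCs without being targeted, and can hit near-cognate sites too. Fly DamID uses trace expression to avoid saturation and toxicity. Injected mRNA, though, gets translated throughout the embryo from early cleavage, so even 10 ng/µl could well disturb development. Would Dam-GFP cancel that? It corrects for accessibility, but if both groups develop abnormally, you get reproducible binding in abnormal embryos, still near developmental genes.

So I'd treat the peaks as candidate sites, without yet calling them normal binding. Score survival, staging and malformations against uninjected and GFP-only siblings first. If Dam raises defects, switch to an attenuated variant such as L122A and remap.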